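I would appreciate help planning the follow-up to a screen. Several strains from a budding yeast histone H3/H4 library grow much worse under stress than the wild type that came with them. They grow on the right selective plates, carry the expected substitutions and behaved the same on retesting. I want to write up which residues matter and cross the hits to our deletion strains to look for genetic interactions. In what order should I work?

Put a ploidy check ahead of the crosses, and reconstruction ahead of any claim about residues. Your checks cannot reveal genome doubling or a mutation elsewhere, and retesting carries either one along.

1. Measure each stock's DNA content by flow cytometry against haploid and diploid standards. You could instead dissect a pilot cross to wild type, with a control cross in parallel. Rebuild any stock that reads as diploid or whose spores die widely whatever their genotype. A diploidized strain mates normally, but the resulting triploid gives dead spores that can imitate the interactions you are seeking.

2. If you want an early indication, transform each mutant plasmid into a haploid with neither chromosomal H3-H4 locus, then evict the covering wild-type plasmid. Copy number can affect growth, so a missing phenotype here settles nothing.

3. Spend most of your effort on integrating the alleles afresh, including those from stocks that proved haploid. The recipient should be a haploid with one intact H3-H4 locus and a marker, distinct from the cassette's, in place of the other. Select for the mutant cassette, keep colonies that have lost the resident marker, and confirm them by flanking PCR and sequencing. Bring in the second locus deletion and your other deletions by crossing.

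4. Take a wild-type cassette through the identical procedure. Confirm the ploidy of the new strains and freeze them straight away. Assay several independent isolates both stressed and unstressed, because a rebuilt mutant can lose a strong sensitivity or grow badly even on ordinary medium.

5. Name a substitution as the cause once its phenotype reappears in those isolates and follows the allele through a cross. For now, your draft should describe the behavior of library strains.

No collection-wide error rate is available to predict how many hits will survive. If one changes, report the difference without assuming ploidy was responsible, since dosage, background and secondary mutations are also candidates.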